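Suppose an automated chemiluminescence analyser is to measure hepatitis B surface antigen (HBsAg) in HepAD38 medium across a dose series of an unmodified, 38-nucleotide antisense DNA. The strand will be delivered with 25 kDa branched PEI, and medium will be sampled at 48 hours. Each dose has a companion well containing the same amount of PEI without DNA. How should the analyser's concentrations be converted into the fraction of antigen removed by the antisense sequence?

Begin with what contributes to a reading. Let U be the HBsAg concentration from untreated cells. At a given dose, write the antisense reading as

T = U × c × x × s,

where c is the fraction left by carrier alone, x is the further fraction left when the carrier is complexed with short DNA regardless of targeting, and s is the fraction left by targeting. The quantity wanted is 1 − s.

The companion well reads C = U × c. Dividing gives T/C = x × s, which equals s only when x is 1.

In HepAD38 cells given branched PEI with unmodified DNA of 30–40 nucleotides, c is about 1 but x is about 0.5. An inert sequence, with s = 1, therefore appears to give about 50% knockdown. Free DNA and PEI with a plasmid both read about U, so dividing by either leaves x in the answer. Dilution cannot be counted on to remove it, since suppression by a simple repeat in this length range is roughly flat across doses.

To reach s, make x equal to 1 and include a well that measures it:

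1. Deliver the strand with X-tremeGENE 9 or One-step DNA Transfecter. With these carriers, non-targeting single-stranded DNA does not lower HBsAg in this line.
2. At every dose, include a non-targeting strand of the same length and chemistry, at the same amount and carrier ratio. Its reading is N = U × c × x.
3. Keep the carrier-only wells and calculate N/C at 48 hours. This estimates x on your analyser, and a drop marks a sequence-independent component.
4. Calculate knockdown at each dose as 1 − T/N.

If PEI is unavoidable, N from a matched PEI complex is the first baseline to try, with N/C showing the size of the background. That cancellation assumes the two effects multiply, so it is not assured to recover the true knockdown. Where the choice is free, change the carrier and plot 1 − T/N against dose.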